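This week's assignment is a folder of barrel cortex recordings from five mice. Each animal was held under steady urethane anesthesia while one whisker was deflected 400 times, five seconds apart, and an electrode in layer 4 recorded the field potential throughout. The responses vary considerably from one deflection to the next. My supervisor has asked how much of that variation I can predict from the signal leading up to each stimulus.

The natural predictors are voltage level at onset and the synchronization ratio, 1–5 Hz power divided by 1–50 Hz power. That ratio understates predictability in awake mice, probably because quiet and active waking differ at frequencies well above 5 Hz. With such data I would search numerator bands out to 40 Hz. These mice were under urethane, though, where large slow fluctuations mark the synchronized state. Anesthesia is the condition the convention came from, and I have no reason to assume a wider band would help. I'll use 1–5 Hz.

For each recording, my steps are these.

1. I'll put 120 of the 400 trials aside for the final test and fit everything on the remaining 280.
2. I'll check the preprocessing for filters that could smear the response backward in time, since that would inflate my score.
3. I'll cut out the 25 ms following each deflection, subtract the voltage at onset, and summarize the waveforms with two principal components derived from the training set.
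4. To get level, I'll average the 10 ms just before the stimulus and subtract the average between 1000 and 200 ms before it.
5. I'll take the spectrum of the two prestimulus seconds and calculate the conventional ratio.
6. For each component, I'll sort the training weights into quintiles and train a support vector machine to classify them from level and ratio. The predicted weight will be the mean of the predicted quintile.
7. I'll rebuild the predicted test waveforms and calculate variance explained as one minus the summed squared prediction error divided by the summed squared deviation from the mean response.
8. I'll resample trials for a standard error, then shuffle the pairing of predictors and responses to confirm that predictive power disappears.

My supervisor will get each score with its uncertainty, labeled as obtained with 1–5 Hz under urethane.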